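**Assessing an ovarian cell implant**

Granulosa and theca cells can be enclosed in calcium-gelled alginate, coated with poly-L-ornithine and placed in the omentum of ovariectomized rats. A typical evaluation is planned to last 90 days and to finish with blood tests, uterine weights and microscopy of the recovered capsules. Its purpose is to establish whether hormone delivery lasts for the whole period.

A verdict of "stable function" based on low gonadotropins, steady progesterone and living cells can be wrong. In some such implants, all three persist while estradiol declines from around day 40–60.

Since outcomes vary among laboratories, test each system directly. Measure both steroids every week until day 90, include ovary-intact and empty-capsule animals, and look for mineral at retrieval. When estradiol alone keeps declining, suspect the gel first, even if it looks clean. Strontium crosslinking prevents this decline in coated omental capsules, so compare the two ions side by side. Keep calcium where estradiol holds, and change where strontium corrects the decline.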